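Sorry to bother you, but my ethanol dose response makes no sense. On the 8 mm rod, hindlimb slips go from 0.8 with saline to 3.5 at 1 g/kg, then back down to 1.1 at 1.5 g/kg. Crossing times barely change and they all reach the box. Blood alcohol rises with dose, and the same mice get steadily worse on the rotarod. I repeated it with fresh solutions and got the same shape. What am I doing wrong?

Probably nothing is wrong with your dosing. My best bet is that at 1.5 g/kg the mice change how they cross, flattening onto the rod and clasping it or dragging their hindlimbs. Crawling can be about as fast as walking, and a clasping foot may have fewer chances to slip, so times could stay flat and slips fall as impairment worsens. Your blood alcohol and rotarod results both point to the scoring.

Compare a few saline and high dose crossings on video, filmed from the side at rod height with a mirror showing the far side.

- If the belly is down and the hindlimbs clasp or trail, classify every trial as walk, crawl or fail, and compare each mouse's fraction of trials walked across doses. Also score the percentage of the distance crawled. Crawling doesn't always hide impairment, so check times and slips in crawled versus walked trials.
- If feet slip and stay off the rod, one long error is being counted once. Measure time with a hindpaw off the top surface, and slips per step.
- If they really walk upright with accurate steps, check whether the high dose always came last, since practice and tolerance could help. Counterbalance the order and fix the injection to test interval, at 10 minutes for example.

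If clasping dominates, add a flat beam about 12 mm wide or a horizontal ladder, which are harder to hug. Any existing videos can be rescored blind without dosing more mice.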